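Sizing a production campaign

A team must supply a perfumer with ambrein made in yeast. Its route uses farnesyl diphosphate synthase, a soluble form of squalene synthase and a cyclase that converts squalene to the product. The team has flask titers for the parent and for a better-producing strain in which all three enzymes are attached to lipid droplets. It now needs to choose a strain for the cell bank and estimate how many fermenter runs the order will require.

The number of runs depends on the strain, and the best strain may not have been built yet. Anchored enzymes appear to compete for droplet surface. A combination can outperform the parent yet make less than half as much as one anchored enzyme, which would more than double the fermentation needed. Single fusions should therefore be screened before anything is banked.

Begin by ordering the substrates by affinity for oil. Doubtful cases can be ranked with ΔG(transfer) = ΔG(solvation in triacylglycerol) − ΔG(solvation in water), allowing for ionization at cytosolic pH. The most negative value comes first. Here squalene clearly leads, making the cyclase the first candidate.

Next, compare four strains: the parent, the cyclase facing inward, the cyclase facing the cytosol, and the first enzyme facing the cytosol. All remaining enzymes stay unanchored. The middle enzyme has low priority, and enzymes with water-soluble substrates should never face inward. Oriented anchors are made by deleting one arm of a droplet protein's hairpin while preserving the hinge of proline and positively charged residues. Attach them at a tolerated terminus. If only one anchor is available, try it on each enzyme separately.

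Confirm location microscopically, and infer orientation by blotting gentle lysates treated with proteinase K, which should spare only inward-facing cargo.

Then combine the fusions that helped. Measure these combinations and the existing triple strain beside both the parent and the best single fusion. Competition is suggested if protein bands weaken on co-anchoring, particularly if oleic acid feeding restores some production. Experience covers few pathways, and in some laboratories combinations do as well or slightly better, so this comparison must settle the choice.

Finally, bank the winner and measure its titer in a pilot fermenter. Calculate runs = mass ordered ÷ (pilot titer × working volume × fraction recovered), and round up.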